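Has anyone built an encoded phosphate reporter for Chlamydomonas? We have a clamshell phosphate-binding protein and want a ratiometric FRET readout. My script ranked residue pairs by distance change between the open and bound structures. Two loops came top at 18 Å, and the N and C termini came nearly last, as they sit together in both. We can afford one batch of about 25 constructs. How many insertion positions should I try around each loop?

**Best answer**

I'd give all 25 to the termini. Your script measures distance, but it misses two things. A pair of inserted fluorescent proteins may stop the clamshell folding or closing. FRET also responds to fluorophore orientation, so ends that merely swivel can give a good signal.

Leave the binder whole, with a donor at one end and an acceptor at the other. Take five versions of each, the native form plus four circular permutants, and build the complete grid. There is no dependable rule for which pair will work.

Scan emission in phosphate-free buffer and again with saturating phosphate. You want a repeatable seesaw between donor and acceptor peaks, in either direction. A brightness change alone doesn't count. Tune each linker separately at three, five and seven residues, confirm reversibility by donor lifetime, test competing anions, and recalibrate inside the alga.

This is a sensible bet based on sparse evidence, and swivelling is only the probable mechanism. If the grid comes up empty, go back to exposed loops clear of the pocket.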